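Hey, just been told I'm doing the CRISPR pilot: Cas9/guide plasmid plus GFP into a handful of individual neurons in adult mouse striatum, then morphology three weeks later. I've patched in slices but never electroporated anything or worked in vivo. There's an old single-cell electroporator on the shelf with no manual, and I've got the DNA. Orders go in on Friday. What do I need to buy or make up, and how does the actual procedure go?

I'd electroporate blind, guided by resistance, practising in slices with GFP first. Arrange animal approval, surgical training and a stereotaxic rig now, and check the electroporator's output on an oscilloscope.

Order filamented glass, silver wire, a ground pellet, spin filters, Alexa 594, anti-GFP antibody and a manometer. Make filtered potassium gluconate internal with 50 µM dye, adding endotoxin-free DNA at 50 to 100 ng/µl per plasmid. Avoid saline or ACSF, which can give good contacts but no expression.

Under isoflurane with analgesia, lower a 10 MΩ pipette with positive pressure (from bregma, 0.8 mm anterior, 1.8 lateral, 2.5 to 3.5 deep). Reduce to about 20 mbar and advance in 2 µm steps. When resistance rises 8 to 10% (a cortical starting value), release pressure. Striatal neurons are often silent, so confirm by evoking spikes (2 to 5 ms, 10 to 200 nA), then deliver fifty 0.5 ms pulses at −10 V, 50 Hz. Retract slowly and repeat 200 µm away.

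Expect mostly misses initially. Include non-targeting controls, since GFP doesn't prove editing.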